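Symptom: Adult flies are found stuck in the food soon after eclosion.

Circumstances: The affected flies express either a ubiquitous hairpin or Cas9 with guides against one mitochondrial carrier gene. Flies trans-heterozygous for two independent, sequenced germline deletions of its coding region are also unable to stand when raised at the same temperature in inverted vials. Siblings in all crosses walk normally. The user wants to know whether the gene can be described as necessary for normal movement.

Response: Yes, report the requirement. Immobility can mislead when the only evidence comes from RNAi and somatic CRISPR, because each can sicken flies for its own unrelated reasons. Here, inherited nulls show the same defect while carrying neither reagent, and pairing independent alleles makes a background mutation an unlikely cause.

Score movement against siblings as usual, and keep inverting vials so that trapped adults are not mistaken for developmental deaths. Present the deletions as the main evidence, ideally with rescue. There is no disagreement to resolve by running the reagents in nulls.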